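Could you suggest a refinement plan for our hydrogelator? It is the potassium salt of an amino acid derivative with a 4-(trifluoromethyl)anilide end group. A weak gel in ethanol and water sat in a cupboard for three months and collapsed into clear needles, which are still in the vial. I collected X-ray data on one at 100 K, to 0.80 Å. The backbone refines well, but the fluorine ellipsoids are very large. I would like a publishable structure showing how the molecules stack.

First find out whether that end group still contains fluorine. An aryl CF₃ para to NH can hydrolyse to a carboxylic acid when a basic salt spends weeks in aqueous ethanol. The evidence is thin and the rate unknown, but your conditions warrant a check. Splitting and restraining the fluorines now could disguise a model with ten electrons too many.

1. Save the liquid, the remaining needles and some powder that was never dissolved.

2. Run high-resolution negative electrospray mass spectra on all three, washing the needles first because they may differ from the liquid. Look for the parent anion and an ion 23.998 Da lighter.

3. If you can, use fluorine NMR to see whether the signal near −60 ppm has been lost.

4. Delete the fluorines, refine everything else and inspect the difference map. Two peaks about 123° apart around a planar carbon, usually near the ring plane, indicate carboxyl. Three peaks about 106° apart at 1.33 Å, or a ring of density, indicate CF₃. The bond to the ring is about 1.49 Å either way.

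5. For carboxyl, refine two unrestrained oxygens. Expect about 1.21 and 1.31 Å for an acid, or 1.25 Å twice for a carboxylate. Place any proton using these lengths, the map and O···O contacts of 2.5–2.7 Å. Recount the potassium ions and correct the formula, since hydrolysis releases acid.

6. If fluorine is supported, refine two restrained CF₃ orientations. Model a mixture only if the needles themselves contain both compounds.

Finish with a flat map, reasonable ellipsoids, balanced charge and a formula matching the measured mass. If the group has changed, the stacking belongs to a different compound and must be reported that way. Try regrowing your gelator quickly from fresh powder in dry solvent, and test your other aged gels before measuring them.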